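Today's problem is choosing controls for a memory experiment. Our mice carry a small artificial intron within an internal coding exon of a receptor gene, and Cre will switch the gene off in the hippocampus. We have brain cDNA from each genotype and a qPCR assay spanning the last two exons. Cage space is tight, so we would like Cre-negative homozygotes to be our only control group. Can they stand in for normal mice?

First, quantify the junction between the split exon's downstream portion and the next exon, relative to wild type. The inserted donor can splice straight to that next exon, dropping the portion from some transcripts before Cre and, at affected loci, essentially all afterwards. Our distant assay counts those transcripts, so it can look normal. A lower junction value suggests partly impaired controls, so keep the wild types. Laboratories report mixed outcomes and the frequency is unknown, so test your own allele. When designing one, make sure losing that portion shifts the frame.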